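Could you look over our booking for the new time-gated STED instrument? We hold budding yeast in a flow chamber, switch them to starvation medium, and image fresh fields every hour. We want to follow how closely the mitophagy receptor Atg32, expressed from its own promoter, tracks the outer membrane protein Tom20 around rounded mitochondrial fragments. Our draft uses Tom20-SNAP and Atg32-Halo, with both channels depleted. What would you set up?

A scarce protein yields so few labelled molecules and photons per STED spot that its profile can be mostly chance, even when its location is clear. Gating cannot recover unlabelled molecules. Your correlation could therefore rise simply because Atg32 accumulates. Move Halo, which generally labels better than SNAP, to Tom20 and image it by STED with silicon rhodamine. Record Atg32-GFP confocally beforehand, then correlate the intensities along each Tom20 contour. The answer will have confocal resolution. GFP's advantage is observed rather than quantified, so check profile reproducibility at your dimmest time point.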